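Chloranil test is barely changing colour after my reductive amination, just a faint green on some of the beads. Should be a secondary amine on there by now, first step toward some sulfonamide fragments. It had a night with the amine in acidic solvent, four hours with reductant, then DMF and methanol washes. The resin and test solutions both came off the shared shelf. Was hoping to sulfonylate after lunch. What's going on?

It may just be the test. Hindered secondary amines can respond weakly to chloranil, and yours is probably still protonated from the acid, inside beads shrunk by methanol.

Wash a few milligrams with 5% DIPEA in DMF, then thoroughly with DMF. Retest with fresh 2% chloranil and 2% acetaldehyde, each in DMF, allowing five to ten minutes. Shared solutions are often stale, so include a positive control such as deprotected proline resin, plus your starting resin as a blank. If your beads turn uniformly dark blue or green, give the batch the same base wash, rinse with dry DCM and sulfonylate after lunch. Remove all the methanol, since it consumes sulfonyl chloride.

If only the positive control darkens, suspect poor loading. Check that the starting resin really is an aldehyde resin by DNPH, which should turn it orange or red. A similarly strong result on your beads means aldehyde or unreduced imine remains. Repeat overnight with ten equivalents each of amine and fresh sodium cyanoborohydride in DMF with 1% acetic acid, in the hood.

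If the aldehyde is gone but chloranil stays faint, as can happen with anilines, sulfonylate 10 mg, cleave it and check by LC-MS before committing the rest.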